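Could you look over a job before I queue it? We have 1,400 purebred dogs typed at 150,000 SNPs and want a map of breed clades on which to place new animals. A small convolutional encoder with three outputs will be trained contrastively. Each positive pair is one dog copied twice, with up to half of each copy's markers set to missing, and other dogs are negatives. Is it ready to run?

Look at how your pairs differ. Information is removed, every removal is labelled, and whatever survives is exact. A network asked to match such copies can probably succeed by recognising the surviving details, with little need to learn what similar examples have in common.

Here those details are each dog's own combination of genotypes. A new dog won't carry any training animal's fingerprint, so your map could look tidy and still misplace newcomers. That explanation is untested, but with distinct breeds and an encoder like yours, expect masking alone to give roughly four times the held-out error of randomly changing alleles. Masking harder doesn't help.

Before you queue it, make allele flipping the main augmentation and masking the supplement. For every view in every batch, draw separate flipping and masking rates uniformly from about zero to 0.99. Flip markers at the drawn rate, turning 0 or 2 into 1, and 1 into 0 or 2 with equal chance. Mask afterward, and one-hot encode the four states, including missing, with nothing to show which calls were flipped.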